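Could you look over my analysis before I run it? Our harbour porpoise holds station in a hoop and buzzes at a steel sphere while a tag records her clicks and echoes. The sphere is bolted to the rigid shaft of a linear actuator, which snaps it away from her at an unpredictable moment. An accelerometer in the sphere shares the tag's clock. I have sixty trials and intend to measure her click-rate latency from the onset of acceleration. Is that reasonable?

Yes, it is. Acceleration onset misleads when a target is pulled by a slack line, because the sensor registers tightening and rotation before the echo changes appreciably. Such trials have to be timed from the range reversal in the echogram. Your sphere is bolted to a rigid shaft, so it has no slack to lose and cannot swivel. Its first acceleration is the start of its movement away from her.

Go ahead and align the trials on that onset. Divide the 500 ms on each side into 50 ms bins, and calculate the proportion of inter-click interval changes that are positive in each. Build a chance distribution from 1,000 random trial pairings, placing one trial's delay from buzz start to onset in the other trial's buzz. Report the first bin after onset that exceeds chance.

Alongside it, give the stimulus strength as root-mean-square acceleration over the first 500 ms, with gravity removed. More vigorous movement tends to draw large responses sooner, so the latency applies to the actuator settings you used.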